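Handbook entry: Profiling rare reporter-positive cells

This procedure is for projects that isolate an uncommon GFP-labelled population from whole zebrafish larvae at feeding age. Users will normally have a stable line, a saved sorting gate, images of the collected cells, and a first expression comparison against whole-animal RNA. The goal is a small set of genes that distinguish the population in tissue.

Establish where a highly enriched gene is expressed before calling it a marker. Stray digestive cells can survive GFP-versus-PE gating and visual inspection, and their plentiful, organ-specific transcripts can head the list.

1. Group top hits by source tissue, and mark any unrelated organ's group and its correlates across replicates as suspect. Pancreatic enzymes appearing together usually point to co-sorting.

2. Let known, tissue-restricted markers set the cutoff, because a fixed top fifty could miss every real one.

3. Test candidates over that whole span by whole-mount in situ hybridization. Remeasuring sorted RNA would retain the same contaminants.

4. Before further collections, divide the positive-event rate of reporter-negative siblings by that of transgenics. This estimates the autofluorescent fraction, so narrow the gate if it is substantial.

5. Image the viscera, since negative siblings cannot reveal weak reporter activity there. If pilot qPCR shows enriched elastase, trypsin or chymotrypsinogen, remove the viscera or add a second label.

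Steps 4 and 5 rest on reasoning, so confirm that enzyme enrichment falls.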